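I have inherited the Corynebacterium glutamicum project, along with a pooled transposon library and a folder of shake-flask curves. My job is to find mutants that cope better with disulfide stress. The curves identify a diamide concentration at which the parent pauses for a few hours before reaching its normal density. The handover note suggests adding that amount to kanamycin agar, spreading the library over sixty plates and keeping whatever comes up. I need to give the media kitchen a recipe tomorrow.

Those curves tell me that a crowd of cells can recover, but I need single cells to found colonies. Thiols consume diamide, so a flask probably clears its supply, while a lone cell on agar keeps receiving more by diffusion. The flask dose could give me sixty blank plates.

Tomorrow's order will therefore be a pilot. Calling the flask dose D, I will ask for fresh plates at 0, 0.025D, 0.05D, 0.1D, 0.15D and 0.2D. The steps must be close, because halving a good dose can admit weakly tolerant satellites and doubling it can stop everything. Centring on a tenth is a guide from heat-shocked Bacillus subtilis, and I cannot assume it holds for my organism. If every plate is crowded, I will extend upward. If only the control grows, I will go lower.

I will use the real screen's inoculum, kanamycin and pretreatment, and choose the dose that leaves discrete colonies without satellites through the last picking day. Only then will I order sixty. Each pick still needs purifying without diamide and retesting against the parent.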